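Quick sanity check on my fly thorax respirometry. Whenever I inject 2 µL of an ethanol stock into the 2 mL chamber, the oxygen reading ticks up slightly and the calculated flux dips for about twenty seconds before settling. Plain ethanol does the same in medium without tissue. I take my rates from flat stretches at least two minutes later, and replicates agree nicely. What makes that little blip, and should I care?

That blip is a harmless injection artefact, most likely oxygen carried in with the ethanol. Air-saturated ethanol holds several times more oxygen than your medium, so 2 µL in 2 mL can raise the concentration by a micromolar or two. Because flux is calculated from the slope, that small upward step appears as a dip in consumption, which mixing, sensor response and software smoothing spread over about twenty seconds. Seeing the same thing without tissue shows that it isn't a response of the thoraces.

Your flat stretches two minutes later are well clear of it, and a small offset in oxygen concentration doesn't alter the subsequent slope, so no correction is needed. Each injection adds only 0.1% ethanol. In long titrations, aim to keep the total below about 1% and match it in your vehicle controls. Otherwise, carry on as you are.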